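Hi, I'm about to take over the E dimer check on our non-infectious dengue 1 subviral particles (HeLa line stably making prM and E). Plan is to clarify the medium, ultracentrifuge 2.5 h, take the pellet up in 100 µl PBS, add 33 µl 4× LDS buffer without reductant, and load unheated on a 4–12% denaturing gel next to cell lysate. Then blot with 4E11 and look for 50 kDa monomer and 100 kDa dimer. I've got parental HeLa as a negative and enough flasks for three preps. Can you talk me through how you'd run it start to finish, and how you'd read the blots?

The blot reports E that carries the 4E11 epitope, at the size it retains in detergent. That domain III epitope depends on a disulfide, so omitting reductant is appropriate. LDS dissolves the particles and separates many noncovalent dimers, while omitting heat gives the more resistant pairs a chance to survive. The bands therefore underestimate pairing on intact particles.

Sample preparation could conceivably create pairs instead. However, LDS coats proteins with negative charge and favours separation, and the cysteines of folded E are already paired, leaving little scope for new disulfides without heating. Artificial pairing would have to be efficient to explain a clear, discrete band, which is unlikely. Pelleted serum or vesicle proteins could also bind the antibodies, but they would appear in the parental preparation. If no E pairs were present, the result would be monomer, perhaps with prM–E near 70 kDa, and no specific 100 kDa band.

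For each preparation, harvest matched producer and parental cultures, clarify the medium, and spin for 2.5 h at roughly 100,000 × g and 4°C. Drain well, resuspend in 100 µl cold PBS, and add 33 µl LDS buffer. Load unheated beside the lysates and a ladder, run cool without reducing agents, transfer, block, and probe with 4E11 and a matching secondary antibody, taking unsaturated exposures. A boiled, unreduced aliquot is a useful extra lane, since noncovalent dimer should collapse to monomer.

The likeliest result is mainly 50 kDa E in the lysate, monomer plus a weaker 100 kDa band in the pellet, and neither in the parental lanes. That pattern supports secreted E dimers, and the plan is sound as a qualitative check. The band ratio is not the dimer fraction in the particles, and monomer alone would not prove that they lack dimers.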